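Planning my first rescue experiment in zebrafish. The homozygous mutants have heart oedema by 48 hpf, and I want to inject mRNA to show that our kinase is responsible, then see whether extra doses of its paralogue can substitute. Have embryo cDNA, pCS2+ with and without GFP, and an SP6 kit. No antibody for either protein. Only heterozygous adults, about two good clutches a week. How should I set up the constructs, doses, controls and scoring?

Clone both full-length coding sequences untagged into pCS2+, with a Kozak sequence, and verify them. Add a kinase-dead version of your kinase, mutating the catalytic lysine. C-terminal GFP fusions, without the stop codon, can check translation, but rescue with untagged proteins because tags can interfere. Linearise with NotI if the inserts lack that site, make capped SP6 mRNA, check it on a gel and freeze single-use aliquots.

First inject wild types at the one-cell stage with 1 nl containing 25, 50, 100 or 200 pg, to find the highest harmless dose of each mRNA. Then split each heterozygous incross among uninjected, GFP-only, kinase and one test group (kinase-dead or paralogue). Aim for 60 to 80 embryos per group, since only a quarter are mutant. Co-inject 50 pg of GFP mRNA and discard dark embryos early.

At 48 hpf, photograph embryos individually, score oedema and pericardial area blind, then genotype them all, because rescued mutants resemble siblings. Use an intronic primer to keep the assay specific for genomic DNA. Compare mutants across treatments in at least three clutches.

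Once the kinase rescues, test the paralogue at the same dose and at two and four times that, if tolerated. Failure is inconclusive without evidence of expression. If neither works, the mRNA may be fading too early, so try Tol2 transgenic expression.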